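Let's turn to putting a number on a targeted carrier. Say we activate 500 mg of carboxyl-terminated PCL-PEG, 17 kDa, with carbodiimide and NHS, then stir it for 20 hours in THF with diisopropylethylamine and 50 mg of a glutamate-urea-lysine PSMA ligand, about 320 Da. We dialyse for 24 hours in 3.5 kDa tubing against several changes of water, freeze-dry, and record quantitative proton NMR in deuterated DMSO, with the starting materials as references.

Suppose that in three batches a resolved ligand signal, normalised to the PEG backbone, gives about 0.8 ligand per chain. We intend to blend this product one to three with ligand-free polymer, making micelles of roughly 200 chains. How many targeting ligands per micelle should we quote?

Let's put the amounts up first. We have about 29 µmol of polymer and 156 µmol of ligand, a little over five equivalents. A loading of 0.8 means roughly 24 µmol of ligand remains in the product, which is a reasonable coupling yield with that excess.

Could some of it be free? An ordinary proton integral counts attached and unattached ligand alike, and free ligand could compete for PSMA. To explain the whole signal, about 15% of the input would have to survive dialysis, and even shifting 0.8 to 0.7 would take about 2%. But we have a very polar, charged 320 Da molecule, about a tenth of the membrane cutoff, dialysed for a day against several changes of water. It has little reason to enter a PCL core or stick to PEG. If each change removes roughly 90%, three changes leave about 0.1% of the excess, or under 0.01 ligand per chain. That is too little to move our number.

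We should also check the denominator. Normalising to PEG relies on knowing its protons per chain, which our starting polymer supplies. Blending by mass or by moles makes almost no difference, because the ligand adds under 2% to the chain mass.

So one part in four gives us 50 chains from the modified batch per 200-chain micelle, and 50 times 0.8 is 40. We should quote about 40 ligands per micelle on average, as total ligand content, with the precision limited mainly by our rough aggregation number.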